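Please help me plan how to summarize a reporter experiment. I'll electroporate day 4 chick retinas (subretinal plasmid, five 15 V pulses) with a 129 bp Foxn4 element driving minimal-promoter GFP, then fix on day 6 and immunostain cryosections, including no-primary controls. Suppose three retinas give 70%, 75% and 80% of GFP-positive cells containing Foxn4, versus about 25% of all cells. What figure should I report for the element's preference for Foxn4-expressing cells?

Your three retinas average 75%, against 25% of all cells, so the main thing to consider is whether all cells make a fair baseline. Subretinal electroporation mostly reaches progenitors touching the outer surface of the retina and tends to miss neurons that have already moved inward, particularly early ganglion cells. Since Foxn4 is expressed in a subset of progenitors, delivery alone could produce some enrichment.

To explain your result, though, delivery would have to yield a population that is 75% Foxn4-positive two days later with no help from the element. At day 4, most of the chick retina is still dividing progenitors, so the plasmid has access to a broad pool whose descendants make up most of the day 6 tissue. As a rough estimate, if that pool supplies 70 to 90% of the cells and includes every Foxn4-positive one, the baseline rises only to about 28 to 36%. Reaching 75% would require uptake to be confined to about a third of the tissue, picked out in advance for later Foxn4 expression, which is implausible. Delivery bias could trim the fold value, but it is unlikely to create the preference.

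GFP also persists after an enhancer switches off, and Foxn4 expression is transient. Some GFP-positive, Foxn4-negative cells may therefore have expressed it earlier. That would tend to lower the overlap, so it doesn't undermine your reading.

I would report that 75 ± 5% of GFP-positive cells contained Foxn4 (mean ± SD, three retinas), compared with about 25% of all cells, an approximately threefold enrichment over the retina as a whole. Keep that denominator in the sentence. If you later want a fold value among transfected cells specifically, a co-electroporated ubiquitous red reporter would supply it, but your figures already support a clear preference for Foxn4-expressing cells.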